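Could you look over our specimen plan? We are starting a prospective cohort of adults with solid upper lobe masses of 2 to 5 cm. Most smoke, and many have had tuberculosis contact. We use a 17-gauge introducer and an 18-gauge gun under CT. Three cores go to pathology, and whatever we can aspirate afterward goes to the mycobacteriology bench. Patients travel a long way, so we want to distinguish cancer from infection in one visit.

Giving microbiology the whole aspirate leaves cancer detection entirely to the cores, which can miss tumor even when they look excellent. Make a cell block from part of it every time. Although weaker alone, it catches different cancers and may roughly halve your misses without another needle.

1. Fix the cores in 10% formalin and order organism stains.
2. Before withdrawing the introducer, confirm its position against the initial scan, attach a 10 mL syringe and aspirate. Do this after failed coring too, if the patient is stable.
3. Set aside unfixed portions for both tuberculosis PCR and mycobacterial/fungal culture, adding an anaerobic bottle when indicated.
4. Send the rest in formalin for paraffin embedding. No best split is known, so agree on minimum volumes with both laboratories.
5. Treat malignancy in either specimen as positive, and keep investigating suspicious masses despite benign histology or proven infection.

Support for this is retrospective and from one center. Check your own gain by dividing cancers found only in the block by all cancers eventually confirmed.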